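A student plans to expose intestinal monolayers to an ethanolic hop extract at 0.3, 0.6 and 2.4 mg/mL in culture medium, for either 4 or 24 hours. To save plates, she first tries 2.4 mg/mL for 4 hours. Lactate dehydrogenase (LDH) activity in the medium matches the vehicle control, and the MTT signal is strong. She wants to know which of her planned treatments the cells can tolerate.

**Question 1. Which treatments has she shown to be tolerated?**

She has not yet cleared any. Hydrophobic constituents can precipitate when a concentrated ethanol stock enters medium, so adding more extract need not increase exposure. LDH release can then follow a bell shape, with little at the top dose and severe leakage four to eight times lower, just where her other doses lie. Evidence for this pattern is sparse and its cause is unproven, so she must find out whether hops show it.

**Question 2. What should she run next?**

She should test a twofold series from 0.0375 to 2.4 mg/mL in one experiment, covering all three working doses. She makes the dilutions in ethanol, transfers equal volumes into medium, and includes vehicle and full-lysis controls. She measures LDH at both 4 and 24 hours, because longer contact can make lower doses damaging, and then measures MTT on the same washed monolayers.

Without cells, she reads each mixture's absorbance, at 370 nm for flavonoids, before and after a short, gentle centrifugation. Percentage loss equals 100 × (before − after) / before. A loss that climbs with dose indicates precipitation, which removing the pellet does not remedy. She also adds extract to cell lysate to see whether it suppresses the LDH signal. Passing that check says nothing about tolerance of untested doses.

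**Question 3. Suppose leakage first exceeds her limit at 0.3 mg/mL, disappears at 2.4, and MTT is normal throughout. What can she use?**

She can use only the tested doses up to 0.15 mg/mL for that exposure time. The rule is to plot 100 × (treated − vehicle) / (lysis − vehicle) against dose and read upward to the first failure, conventionally above 10%. Had the lowest dose failed, she would go lower. The apparent recovery is suspect, and MTT cannot overrule leakage because mitochondrial decline may come later. She should finally confirm low LDH in the wells of her main experiment.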